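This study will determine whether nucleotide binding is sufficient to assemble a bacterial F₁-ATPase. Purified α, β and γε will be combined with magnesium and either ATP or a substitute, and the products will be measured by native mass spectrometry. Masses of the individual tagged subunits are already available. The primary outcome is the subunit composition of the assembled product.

ATP, ADP, ATPγS, AMP-PNP and nucleotide-free reactions will be run together and scored separately. Analogues will not be pooled, because AMP-PNP may leave the third αβ pair missing even when hydrolysis is dispensable.

Each reaction's largest complex will be assigned using M(n) = M(γε) + n[M(α) + M(β)]. Only n = 3 counts as complete, and its absence will be interpreted only against a successful, identically measured ATP control. Completion with ADP will exclude a hydrolysis requirement regardless of the AMP-PNP outcome. Because existing evidence is inconsistent, the analyst must verify each ligand's endpoint for this enzyme.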